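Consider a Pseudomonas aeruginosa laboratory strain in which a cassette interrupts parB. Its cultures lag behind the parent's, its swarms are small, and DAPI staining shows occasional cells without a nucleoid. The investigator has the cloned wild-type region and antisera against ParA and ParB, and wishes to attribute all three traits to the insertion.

The primary test is to repair the gene where it lies. Supplying another copy and checking expression is unreliable here, because a single-crossover integrant can contain apparently normal amounts of ParA and ParB while still missegregating chromosomes and moving poorly. Small errors of balance or timing, invisible on a blot, are the likely reason.

Deliver the wild-type region on a sacB suicide vector, isolate the integrant, and select the second crossover on sucrose. Use PCR and sequencing to identify clones free of vector, duplication and cassette. Then examine parent, mutant, integrant and revertant in one medium and growth phase. Count at least 5,000 cells before claiming full rescue, and score growth, swimming and swarming individually.

Recovery of the revertant assigns the defects to the replaced region, although effects on ParA or neighboring genes remain possible. Secondary mutations become serious candidates mainly if a verified revertant stays defective. Evidence for integrant failure is limited to one allele and background, so measure your own integrant, which may improve partly.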